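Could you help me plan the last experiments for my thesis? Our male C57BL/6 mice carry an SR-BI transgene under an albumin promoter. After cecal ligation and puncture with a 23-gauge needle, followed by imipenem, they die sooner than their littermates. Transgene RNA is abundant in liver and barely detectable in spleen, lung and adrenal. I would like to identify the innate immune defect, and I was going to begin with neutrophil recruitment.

Going straight from a survival gap to neutrophil assays assumes that both genotypes mount the same stress response, and yours may not. Mouse adrenals stock cholesterol from HDL, so an overexpressing liver can leave them almost empty, however little transgene they express. The resulting corticosterone shortfall can look like an immune defect.

First, stain counterstained adrenal cryosections with Oil Red O, at rest and 24 hours after surgery, using about five mice per group. Express droplet area as a percentage of cortex. Compare septic corticosterone in about eight mice per genotype, since a rise from baseline can still be inadequate.

Then repeat survival with steroid and vehicle arms in both genotypes. Immediately after surgery, give 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Follow with half doses daily for four days.

Compare each steroid arm with its own genotype's vehicle arm, because harm to littermates can also close the gap. Transgenic rescue, together with depleted lipid and low corticosterone, supports an adrenal contribution. No improvement would favor pursuing other mechanisms, including your neutrophils.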